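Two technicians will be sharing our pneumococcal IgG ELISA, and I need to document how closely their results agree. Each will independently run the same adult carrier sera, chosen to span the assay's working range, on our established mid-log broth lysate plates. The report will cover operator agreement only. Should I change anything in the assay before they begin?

**Best answer:** Carrier sera on broth lysate is the pairing that catches a pneumococcal serologist's eye. Adult carriers generally react weakly with that coating and more strongly with equal protein from a good biofilm-forming strain grown as a biofilm. If you were describing their response to carriage, or calling anyone a nonresponder, you would need to test on both lysates.

Your report, however, asks only whether two people get the same numbers from the same procedure. It draws no conclusion about how large the donors' responses are, and your panel already covers the working range. Changing the coating would give you agreement figures for an assay other than the one they will share.

Give both technicians aliquots of the same sera, the same lysate batch and the same reagent lots. Have them run replicates without seeing each other's results. For each serum, plot the difference between operators against their mean, and assess bias and scatter by your normal acceptance rules. Go ahead with the plates you already use.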